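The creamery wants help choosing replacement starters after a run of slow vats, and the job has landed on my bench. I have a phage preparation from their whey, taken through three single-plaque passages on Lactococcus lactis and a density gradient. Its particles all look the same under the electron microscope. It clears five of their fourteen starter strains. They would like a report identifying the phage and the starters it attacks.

The request assumes one phage, but nothing I have counts genomes. Two with similar shapes and densities could have stayed together even through single plaques, and the five starters might then be divided between them. Evidence for such persistence is slim, and an inflated host list is only an inferred risk, so I need to check this tube. My interim report will say that the preparation cleared five starters and may hold several phages.

The deciding step is to sequence nuclease-treated particles from the tested preparation and assemble every clean read de novo. I'll count complete genomes with their own terminase, portal and capsid genes, and search low-coverage contigs and unmapped reads too. If one deeply covered genome explains essentially all viral reads, I can name one phage.

Otherwise, I'll design specific primers for each large terminase gene and test several fresh plaque lysates, plus the uninfected starter for a prophage. Single-marker lysates get regrown and resequenced, while markers that stay paired get reported as co-occurring phages. Either way, I'll confirm susceptible starters by dilution plating, adding genome-specific qPCR for a mixture to learn which member multiplies.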